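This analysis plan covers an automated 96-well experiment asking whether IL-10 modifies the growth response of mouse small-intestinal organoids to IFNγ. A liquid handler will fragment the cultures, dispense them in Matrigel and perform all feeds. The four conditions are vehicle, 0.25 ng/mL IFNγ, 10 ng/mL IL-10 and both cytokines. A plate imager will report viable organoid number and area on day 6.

Endpoint counts depend on how many fragments survive passaging, and cytokines present just after breakage alter that survival. Immediate IFNγ lowers establishment, while immediate IL-10 raises it without rescuing the IFNγ loss. Normalizing to vehicle leaves both biases in place.

The robot's first feed will therefore contain no cytokine. Treatment will begin 24 hours after each plate's logged fragmentation time, comfortably beyond the 90-minute minimum, and directly after a baseline scan. Media will be renewed two days later and replaced with plain growth medium after four days, since a fifth day of IFNγ can reduce stem cells.

We will express survival as day 6 count divided by baseline count, and growth as the fold change in mean area. The IFNγ effect will be calculated against vehicle, and the combination against IL-10 alone.

These timings rest on one laboratory's work, so a pilot plate will compare immediate and delayed dosing with matched vehicles. Loss after delayed dosing will prompt longer recovery or less IFNγ.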